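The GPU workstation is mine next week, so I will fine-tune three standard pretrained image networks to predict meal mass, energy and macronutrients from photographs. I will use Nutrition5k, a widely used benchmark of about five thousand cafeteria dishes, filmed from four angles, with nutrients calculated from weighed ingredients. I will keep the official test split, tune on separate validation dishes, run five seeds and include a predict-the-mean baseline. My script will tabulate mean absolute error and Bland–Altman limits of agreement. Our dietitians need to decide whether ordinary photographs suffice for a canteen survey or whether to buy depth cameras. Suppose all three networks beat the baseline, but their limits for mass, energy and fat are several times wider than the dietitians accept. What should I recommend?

Wide limits would seem to argue for depth cameras, since a photograph loses height and therefore volume. But what else could widen them? Unlucky training is improbable across three networks and five seeds. Could similar plates leak between training and testing? The official split keeps related scans together, and leakage would flatter performance anyway.

What do all three networks share? They have the same images and reference values. Weighed ingredients sound authoritative, but a mistyped weight or bad tare passes straight into mass, and from there into energy and fat. Could a few such records matter? Limits of agreement are the mean difference plus or minus 1.96 standard deviations, so errors enter squared. Suppose ordinary errors have a standard deviation of 40 grams, and one dish in five hundred is mislabelled by 3,000 grams. That adds 18,000 to a variance of 1,600, raising the standard deviation to 140 grams. The limits widen three and a half times, while mean absolute error rises by only about six grams. Every network could still beat the baseline, which suffers from the same label. Bad training labels could degrade the fits too.

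Might photographs really be inadequate? Certainly, but the planned table cannot cleanly separate widespread imprecision from a few impossible references. Nor does it show that depth would help, since measuring volume does not reveal absorbed oil.

I would recommend holding off on both buying cameras and rejecting photographs. I am unsure whether faulty records dominate here, but confident that they could produce this result. Before next week, screen all splits for implausible ingredient weights and check flagged dishes against their images, using fixed rules blind to prediction error. Then run the original and cleaned data with split membership preserved, plotting the individual differences. If the limits become acceptable, photographs remain a candidate for the survey. If they stay wide across ordinary, correctly labelled dishes, these networks are insufficient, although the benefit of depth would still need demonstrating.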